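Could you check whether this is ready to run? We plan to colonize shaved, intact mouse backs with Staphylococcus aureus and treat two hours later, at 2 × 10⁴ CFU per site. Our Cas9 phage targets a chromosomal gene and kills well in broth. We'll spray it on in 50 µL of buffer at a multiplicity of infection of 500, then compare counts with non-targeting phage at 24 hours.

One thing needs changing. You have a treatment that relies on work done by its target, and a vehicle that will soon evaporate. Cells short of water tend to make little RNA or protein, so instructions can reach them and go unread.

Here the phage only injects DNA. The staphylococci must make Cas9 and its guide themselves, and killing takes hours even in broth. Your spray will dry in about 15 minutes, which probably suppresses that expression. Even at your dose, the two groups could give the same counts, and you might discard a sound construct.

Apply the phage in a hydrogel that keeps the skin moist. Choose a sterile, water-based one without antimicrobials, and confirm that it harms neither phage nor strain. Shortly before use, gently mix 10 µL of stock at 10⁹ particles/mL into about 40 µL of gel per site. Prepare non-targeting phage and phage-free gel identically. Spread it over the whole patch, leave it wet, and let each mouse recover alone without loose bedding.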